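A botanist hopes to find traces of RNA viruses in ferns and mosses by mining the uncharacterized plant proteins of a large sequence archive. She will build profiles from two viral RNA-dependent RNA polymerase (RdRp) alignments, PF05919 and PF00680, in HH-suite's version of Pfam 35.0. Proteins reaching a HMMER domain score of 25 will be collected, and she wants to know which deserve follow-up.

Question 1. Why can't she call every collected protein a viral RdRp?

Answer. Searched this permissively, these profiles retrieve chiefly proteins that are closer to reverse transcriptases (RTs). Going by the family name can overstate the candidates by a factor of about ten. The leading, though unconfirmed, explanation is that RT-like sequences sit in both alignments.

Question 2. What should she do to tell the two apart?

Answer. She should divide each alignment using a phylogenetic tree, with named RdRps as landmarks for one group and maturases and group II intron proteins as landmarks for the RT group. She then builds a profile from each and scores all hits against both. A protein stays only if it fits the RdRp profile better, even if its original score comfortably cleared 25.

Question 3. Which proteins should she follow up?

Answer. The filter has been put to work before, without anyone measuring how many real RdRps it rejects. Its survivors are candidates. She should discard any with a strong RT match in BLAST or an RT-like core in PalmScan, and pursue the others.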